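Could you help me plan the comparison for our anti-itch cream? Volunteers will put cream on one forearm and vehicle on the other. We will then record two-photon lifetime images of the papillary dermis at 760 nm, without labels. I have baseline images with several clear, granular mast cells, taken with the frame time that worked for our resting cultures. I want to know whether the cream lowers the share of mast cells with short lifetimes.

First secure the denominator of that share. Resting, long-lifetime cells are the brighter ones in unsensitized culture, but in living skin long-lifetime cells are 2.5 to 3 times dimmer than short-lifetime cells. If the cream moves cells into the long group, they could drop out of your count and distort the effect.

1. Reopen the baseline images and look for faint, round, granular cells about 10 µm across in gaps in the collagen signal.
2. Provisionally group cells by amplitude-weighted lifetime, above 1,000 ps or below 800 ps, and compare binned counts at matched depths.
3. At fixed, safe power, set exposure to pilot time × required photons / pilot photons, using the long group's counts. Set the detection threshold to admit that group too.
4. Rescan some fields on both arms for longer, with a lower threshold. If the long-lifetime share rises, adopt those settings and check again.

Then calculate each volunteer's cream-minus-vehicle difference and its average with a confidence interval. Describe any effect as a shift between lifetime groups, since lifetime alone does not establish degranulation in tissue.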